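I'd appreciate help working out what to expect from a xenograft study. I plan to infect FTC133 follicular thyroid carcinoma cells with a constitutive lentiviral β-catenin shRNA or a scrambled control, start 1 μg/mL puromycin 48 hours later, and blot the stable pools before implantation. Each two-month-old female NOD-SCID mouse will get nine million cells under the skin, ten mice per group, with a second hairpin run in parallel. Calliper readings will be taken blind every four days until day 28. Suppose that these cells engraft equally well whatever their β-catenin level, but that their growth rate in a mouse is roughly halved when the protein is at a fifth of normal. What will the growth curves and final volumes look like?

Expect similar take rates, followed by steadily diverging curves. If both hairpins leave about a fifth of normal β-catenin, their tumours should take twice as long to double. As a rough illustration, controls growing from 60 to 960 mm³ by day 28 would compare with about 240 mm³ after knockdown. Halving an exponential rate halves the number of doublings, so final volumes can differ by more than twofold.

Could cells that escape knockdown erase this? Integrated hairpins in selected pools generally keep working for four weeks, and over those few doublings escapers would gain only about fourfold. A few percent initially would narrow the gap slightly, leaving both knockdown groups clearly smaller.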